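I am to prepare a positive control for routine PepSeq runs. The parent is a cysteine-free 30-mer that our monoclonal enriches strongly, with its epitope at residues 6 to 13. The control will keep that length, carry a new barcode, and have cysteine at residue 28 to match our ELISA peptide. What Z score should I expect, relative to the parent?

My forecast depends on an edit being harmless because it is far from the binding site. But an assay that counts recovered molecules responds to the whole molecule, so a distant edit can change recovery with every contact intact.

Here the edit is residue 28. I might even hope for a gain from bivalent dimers, and so set a pass mark that good runs would fail.

The direction is something known from experience with PepSeq: a lone cysteine tends to lower enrichment wherever it sits. Disulfides may be responsible, but that is untested, and the evidence covers few antibodies. I'll predict a lower Z. Another residue wouldn't guarantee a match either, since other flanking changes can move Z substantially either way. I'll run control and parent together in triplicate, then set the pass mark from the control's own scores.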